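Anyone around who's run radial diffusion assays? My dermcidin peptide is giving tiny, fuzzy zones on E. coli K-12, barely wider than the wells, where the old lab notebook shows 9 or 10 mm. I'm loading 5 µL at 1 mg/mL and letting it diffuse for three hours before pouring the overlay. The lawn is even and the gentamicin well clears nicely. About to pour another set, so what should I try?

I'd start with a fresh, lean underlay and fewer cells. Dermcidin is a fairly weak antibacterial, so conditions that erase its zones can leave gentamicin looking fine. In order of likelihood:

- The underlay is too rich or heavily seeded. Use 1% low-EEO agarose, 10 mM sodium phosphate and 0.03% w/v TSB powder. Add about 4 million washed, mid-log CFU per 10 mL at 42°C and pour about 1 mm deep.
- The stock has aggregated or is weaker than labelled. Dissolve fresh powder in a low-bind tube, allowing for net peptide content, and check that it's the same dermcidin variant the notebook used.
- The pH or ions differ. DCD-1L is anionic and is helped by mild acidity and zinc, so try a plate at pH 5.5 to 6 with about 10 µM zinc.

For this set, pour your current recipe, the lean one and the lean acidic one. Load old and fresh peptide on each, plus a solvent blank and LL-37 if you have it, keeping the 5 µL and three hours. If only fresh peptide works, it's the stock. If both recover on a new plate, it's the conditions.

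If all stay poor, incubate cells with peptide in phosphate buffer for three hours and count colonies, which takes diffusion out of the picture.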